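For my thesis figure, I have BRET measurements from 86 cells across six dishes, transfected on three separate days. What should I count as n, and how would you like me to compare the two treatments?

Use n = 3, the independent transfection days. Cells in a dish share their treatment and handling, so counting all 86 would overstate your precision. Assuming each day had one dish per treatment, I would do this:

1. Calculate each cell's background-corrected BRET ratio, applying the same exclusion rules throughout, such as a minimum donor signal.

2. Average the cells in each dish, giving six values in three pairs.

3. Run a two-tailed paired t-test on those means, paired by day, which removes shared day-to-day variation. Report the mean difference, its 95% confidence interval and the exact p value. With two degrees of freedom, the interval is the mean difference plus or minus 4.30 times its standard error.

4. Draw a SuperPlot, with cells as small, faint dots coloured by day, dish means as large symbols, and a line joining each day's pair.

Your legend could read: "Small points show individual cells (86 cells from six dishes), and large points show dish means. Treatments were compared by a two-tailed paired t-test on dish means (n = 3 independent transfections)."

Avoid setting every control to 100%, which hides its variability. If the effect is proportional, run the paired test on log-transformed means. Skip the Wilcoxon test, because with three pairs its two-sided p value cannot fall below 0.25. A mixed model with day and dish as random effects is reasonable if cell counts are very uneven, but gains little here.

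If every dish received both treatments in sequence, average the within-cell differences for each day and test those three values against zero. If the treatments were run on different days, treatment and day are confounded, and you need to repeat them side by side.

Three pairs will only detect a large, consistent effect, so a nonsignificant result doesn't show equivalence. If you can collect more, decide on two or three extra days before testing, as they will help far more than extra cells.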